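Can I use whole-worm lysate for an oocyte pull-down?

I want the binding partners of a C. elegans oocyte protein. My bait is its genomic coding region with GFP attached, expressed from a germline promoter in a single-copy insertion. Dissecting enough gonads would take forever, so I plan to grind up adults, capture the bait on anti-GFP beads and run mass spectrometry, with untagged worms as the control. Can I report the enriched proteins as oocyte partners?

Only after checking where the bait is, because the beads collect it from every tissue. Even at single copy with a germline promoter, a gene carrying its own introns can be expressed in the intestine. Partners bound there would be enriched over your untagged control and look perfectly convincing.

Go through the native sequence in your construct and scan both intron strands for GATA-factor sites. These are a suspected cause of gut expression, but matches are common by chance and the frequency of the problem is unknown.

The essential step is to image intact adults before grinding, with a long exposure. Measure intestinal GFP, subtract the mean of age-matched untagged worms imaged the same way, and compare what remains with their variability. Do not write off an excess as autofluorescence if it is channel-specific and repeats in a separate insertion.

If bait is present in the gut, remake it from cDNA with synthetic introns and image again. Should signal persist, investigate the promoter, untranslated regions and insertion site before calling anything an oocyte partner.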